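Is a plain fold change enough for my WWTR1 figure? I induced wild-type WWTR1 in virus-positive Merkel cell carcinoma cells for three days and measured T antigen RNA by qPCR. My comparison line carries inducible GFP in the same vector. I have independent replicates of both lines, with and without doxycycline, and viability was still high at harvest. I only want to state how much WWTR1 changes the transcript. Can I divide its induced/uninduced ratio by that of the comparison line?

Yes, that calculation is right for your design.

This sort of ratio misleads when the comparison line expresses a TEAD-binding-defective protein, such as WWTR1 F52A or YAP1 S94A. Those proteins can push T antigen up in these cells, which enlarges the denominator and exaggerates repression. Your comparison line expresses GFP, so there is no mutant protein to lift the baseline. It already accounts for doxycycline and for switching on the vector.

Go ahead as planned. Normalize T antigen to stable reference genes, and calculate log2(induced/uninduced) for each line in each replicate. Subtract the GFP value from the WWTR1 value, average those differences, and give a confidence interval and a two-sided test against zero. Raise 2 to the mean difference to get the fraction of expression remaining. A mean of −1, for instance, would mean that half remains.

Show the interval, since a twofold decrease can miss significance by qPCR. Describe the result as the effect of inducing WWTR1. Whether it requires TEAD is a separate question that your figure does not need to answer.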